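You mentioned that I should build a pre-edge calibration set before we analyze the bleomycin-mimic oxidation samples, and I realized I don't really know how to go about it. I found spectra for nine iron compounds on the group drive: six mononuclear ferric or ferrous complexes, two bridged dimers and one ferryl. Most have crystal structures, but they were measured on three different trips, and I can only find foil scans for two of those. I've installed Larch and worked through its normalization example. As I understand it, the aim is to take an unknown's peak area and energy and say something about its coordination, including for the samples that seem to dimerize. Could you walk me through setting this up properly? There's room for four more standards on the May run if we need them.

Start by aligning the foils, setting the first inflection to 7112.0 eV. Use the third trip for areas only until you remeasure one of its compounds to find the offset.

Normalize everything identically, then fit roughly 7108 to 7118 eV in Larch with an edge baseline and two or three pseudo-Voigt peaks. Plot total area against centroid, labeled by oxidation state, spin and coordination. Vary the baseline to estimate errors, and test each structurally characterized standard as an unknown.

Centroid mainly tracks oxidation state, while area rises as inversion symmetry is lost. Oxo bridges also raise area, so confirm dimers by EXAFS.

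In May, I'd run that repeat, a low-spin ferric bleomycin-like complex, a five-coordinate ferric complex and an oxo-bridged dimer with similar ligands, unless already covered.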